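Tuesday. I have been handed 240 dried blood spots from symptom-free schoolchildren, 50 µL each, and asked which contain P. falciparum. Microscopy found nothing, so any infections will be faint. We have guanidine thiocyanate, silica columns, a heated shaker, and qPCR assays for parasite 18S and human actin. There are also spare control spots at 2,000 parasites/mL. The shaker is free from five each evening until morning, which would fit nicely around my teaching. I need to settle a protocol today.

The evening slot is tempting, since longer lysis ought to free more DNA. But a night at 65 °C in guanidine thiocyanate can cut parasite recovery thirtyfold or more, which would erase these infections. Actin can actually improve, so I would never notice. Nobody knows the mechanism, and I cannot count on a short amplicon surviving.

I will therefore shake for one hour at 65 °C, then bind, wash and elute straight away. On teaching days, the spots stay dry. My buffer will be 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5. I must measure the alcohol carefully, because parasite recovery depends on that too.

Each batch gets a blank and one control spot. If that spot fails for 18S, I repeat the batch whatever actin says.

This advice rests on one laboratory's cultured parasites, so I want my own baseline. Tomorrow I will extract three control spots, run duplicates, and judge any later change against their parasite Ct.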